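A control that pushes in the same direction as the treatment conceals part of its effect. Psychologists inducing feelings of detachment often give controls a nature video. Watching it alone in dim light also produces detachment, possibly through passive immersion, so the induction seems weaker however many volunteers attend.

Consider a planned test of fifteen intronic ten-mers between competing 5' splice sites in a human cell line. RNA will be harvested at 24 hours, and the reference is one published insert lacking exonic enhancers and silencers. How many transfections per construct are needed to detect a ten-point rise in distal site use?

The calculation presumes that a lone reference marks zero, but repetition only measures a biased reference more precisely. The insert is this experiment's video. Should it raise distal use by eight points, a true ten-point effect would appear as two, and probably be dismissed.

Such bias is a real possibility, because inserts selected against exonic motifs can contain intronic elements that suppress the intron-proximal site. A candidate equal to one may be just as active. Spend the extra wells on different controls. Screen them against conserved intronic motifs too, and transfect six to nine unrelated ten-mers in triplicate, since activity can occur without a known motif. Set aside, and report, any whose motif predicts their observed shift. Average the others, and use the spread among those sequences to judge whether ten points is detectable.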